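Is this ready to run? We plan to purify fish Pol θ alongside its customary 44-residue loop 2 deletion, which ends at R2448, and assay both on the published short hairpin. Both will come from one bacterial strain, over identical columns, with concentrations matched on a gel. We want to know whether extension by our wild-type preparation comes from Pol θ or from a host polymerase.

Best answer. Unequal loading would be most people's concern, but you are matching concentrations.

Your deletion does remove more than its name suggests, and such changes can pin a defect on the wrong function. Replacing one cysteine in the enzyme AMPK, for instance, also removes a phosphorylation that supports drug responses. Your mutant loses a primer-binding hinge arginine, R2448, and that loss explains its poor hairpin extension. It would therefore exaggerate the need for the loop's body.

That can mislead only someone asking why the mutant is weak. You just need a weak Pol θ purified in the same way, so go ahead with these two proteins. Run them side by side at equal concentrations. Strong extension by wild type and little by the deletion supports Pol θ as the source, whereas similar extension points to contamination.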